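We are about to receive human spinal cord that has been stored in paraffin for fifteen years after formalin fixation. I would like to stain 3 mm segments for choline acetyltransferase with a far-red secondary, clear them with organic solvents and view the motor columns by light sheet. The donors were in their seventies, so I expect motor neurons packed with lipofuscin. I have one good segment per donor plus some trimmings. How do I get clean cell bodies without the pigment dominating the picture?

Use copper sulfate, and get it in and out before any antibody touches the cord. In archival human blocks of this kind, pretreatment takes away most pigment fluorescence, retains the specific signal and lasts through clearing. The familiar slide routine of quenching after staining suppresses the signal, possibly because copper quenches the bound dye or the acidic buffer disturbs the antibodies.

Once the segments are dewaxed, precleared, rehydrated, peroxide-bleached and washed, put them in 10 mM copper sulfate made up in 50 mM ammonium acetate at pH 5. Shake at 50 rpm for three hours at room temperature, protected from light. Give two hour-long PBS washes and a third overnight. Then carry on with any retrieval, permeabilization, blocking, antibodies and clearing.

Experience with this varies from lab to lab, so spend the trimmings first. Give one copper before staining, one copper afterward and one none, and inspect the edge and core of each with the same exposure. Expect the first to show bright motor neurons with faint granules. When it does, commit the good segments to pretreatment.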